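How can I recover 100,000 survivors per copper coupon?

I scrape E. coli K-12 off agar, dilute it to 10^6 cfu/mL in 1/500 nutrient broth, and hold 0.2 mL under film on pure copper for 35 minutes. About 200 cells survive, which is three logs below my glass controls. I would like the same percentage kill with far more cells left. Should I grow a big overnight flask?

Keep growing your cells on agar, because liquid-grown cells are harder to kill, and keep the 35 minutes. Both choices matter more than density. Then use density = desired survivors × 10^R / volume, with R the log reduction. That gives 5 × 10^8 cfu/mL.

Tallying the copper those cells could bind would predict much weaker killing, yet you can provisionally expect similar reductions across 10^5 to 10^9 cfu/mL. Support is limited and labs disagree, so test your old, new and an intermediate density together, using three independent cultures.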